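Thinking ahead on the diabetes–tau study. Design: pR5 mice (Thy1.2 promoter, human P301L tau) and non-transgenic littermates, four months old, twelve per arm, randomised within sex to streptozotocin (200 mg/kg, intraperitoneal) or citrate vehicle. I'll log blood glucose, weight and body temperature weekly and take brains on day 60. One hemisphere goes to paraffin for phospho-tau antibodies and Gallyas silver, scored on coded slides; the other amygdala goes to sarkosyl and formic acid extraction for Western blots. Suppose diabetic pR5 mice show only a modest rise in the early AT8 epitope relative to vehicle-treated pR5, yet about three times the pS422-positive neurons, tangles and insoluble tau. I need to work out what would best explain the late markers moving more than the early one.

The detail that matters is the baseline for each marker. These mice will be about six months old at collection, when AT8 is already widespread in the pR5 amygdala but pS422-positive neurons and tangles are only beginning to accumulate. AT8 therefore has much less room to rise. As an illustration, if 60% of susceptible neurons are AT8-positive and 5% have tangles, tangles can triple while AT8 cannot even double. Insoluble tau also accumulates over the whole 60 days, whereas soluble phospho-tau turns over and is drained into aggregates.

Could hypothermia explain it? Streptozotocin-diabetic mice can run cold, which slows PP2A and raises tau phosphorylation. But AT8 responds strongly to cooling, and a cold spell near collection would not triple silver-positive tangles and insoluble tau, so that fits this pattern poorly. The weekly temperatures will show whether sustained cooling could be one of the routes by which diabetes acts. A staining artefact is also unlikely, since coded histology and biochemical extraction would agree.

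The best explanation is that insulin-deficient diabetes speeds the progression of already hyperphosphorylated, aggregation-prone P301L tau into late-stage, insoluble forms, with AT8 near its ceiling. I would expect diabetic non-transgenic littermates to show a clearer relative rise in AT8 from their low baseline, without tangles. I'll report the result as accelerated tangle pathology in predisposed mice, giving absolute counts beside the fold changes.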